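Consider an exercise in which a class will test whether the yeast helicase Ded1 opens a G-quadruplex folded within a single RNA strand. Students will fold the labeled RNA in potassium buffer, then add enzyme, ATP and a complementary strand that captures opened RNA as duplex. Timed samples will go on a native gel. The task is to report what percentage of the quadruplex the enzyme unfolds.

Most people first try percent duplex, minus a trap-only blank. Yet multistrand quadruplexes yield that same duplex. When hepatitis C NS3 helicase acts on a short-loop model RNA in potassium, duplex builds beyond the blank and the multistrand band fades, while the one-strand band holds steady. Whether Ded1 behaves similarly is uncertain, so express every band, slow ones included, as a fraction of its whole lane. Do this from time zero, with and without enzyme. Credit Ded1 with unfolding the one-strand form only as far as that band falls beyond the blank.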